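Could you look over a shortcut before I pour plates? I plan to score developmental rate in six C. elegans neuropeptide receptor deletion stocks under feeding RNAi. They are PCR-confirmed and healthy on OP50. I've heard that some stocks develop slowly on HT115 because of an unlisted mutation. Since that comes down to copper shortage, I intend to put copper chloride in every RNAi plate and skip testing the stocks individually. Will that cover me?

No, because copper only covers a copper problem. RB2355 is severely delayed on HT115 but not OP50, even without RNAi, because it carries a mutation in the copper importer gene *chca-1* alongside its listed *lev-1* deletion. Adding 10 µM CuCl2 fully rescues that delay. Your stocks may well be fine, but any hidden mutation they do carry need not involve copper.

Start by timing each stock and wild type from egg to mid-L4, side by side on OP50 and on your unsupplemented empty-vector HT115 plates. Use bleached eggs to keep the HT115 pure, since just 1% OP50 lessens the *chca-1* delay.

For any stock with extra delay on HT115, test an independent null there. If that grows normally and your allele is also a null, suspect the background. Outcross, genotype and retest on HT115: a slow line lacking the deletion points to a second mutation. You can try copper at this stage, where rescue would suggest a shortage without identifying the gene.

Go ahead with stocks showing no extra delay. Replace any with a background problem by the independent null, or by an outcrossed deletion line that grows normally on pure HT115.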